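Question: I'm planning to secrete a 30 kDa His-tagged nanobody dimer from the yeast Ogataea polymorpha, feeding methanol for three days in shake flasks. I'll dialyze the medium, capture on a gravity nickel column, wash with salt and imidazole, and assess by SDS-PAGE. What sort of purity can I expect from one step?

Best answer: Quite possibly a single band, but that only compares your protein with other proteins. Small molecules riding on the target are retained whenever it is, and a gel won't report them.

In Pichia, another methanol-fed yeast, secreted nanobodies can carry a yellow pigment through both imidazole and 1 M NaCl, probably because several kinds of attraction hold it at once. For Ogataea this is only a suspicion, but your gel could flatter the preparation too.

Purify two small portions. After the imidazole wash, give one 20 column volumes of 1% LDAO and then 30 without detergent. This clears Pichia nanobodies with no noticeable loss, whereas Triton X-100 does nothing. Scan both eluates at equal protein concentration, looking for a broad peak near 400 nm. Adopt the wash if it removes such a peak, leaves activity intact and carries off no protein.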